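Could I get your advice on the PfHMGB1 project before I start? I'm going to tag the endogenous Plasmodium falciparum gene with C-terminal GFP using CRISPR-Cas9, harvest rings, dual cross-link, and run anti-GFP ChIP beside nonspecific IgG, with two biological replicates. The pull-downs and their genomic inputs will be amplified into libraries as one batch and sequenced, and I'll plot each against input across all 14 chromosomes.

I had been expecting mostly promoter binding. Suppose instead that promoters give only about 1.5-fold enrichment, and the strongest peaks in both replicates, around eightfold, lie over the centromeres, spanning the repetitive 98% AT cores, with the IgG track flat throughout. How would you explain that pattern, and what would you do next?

If centromeric binding later proved false, the fault would have to lie in something that input and IgG cannot reveal. Uneven amplification is one candidate, since 98% AT DNA amplifies and maps poorly. However, PCR usually depletes such DNA, and input processed in the same batch largely shares that bias. A sparse input could inflate the ratio, but should also raise IgG. An artefact would need to favour centromeres eightfold, twice, in the anti-GFP libraries alone. That is unlikely, and inspecting uniquely mapped, deduplicated counts would expose a weak denominator.

The real blind spot is the tag and its antibody, because IgG tests neither GFP's effect on localisation nor anti-GFP cross-reactivity. Yet GFP has little affinity for DNA, expression is from the native promoter, and HMG boxes favour bendable or distorted DNA, which makes genuine binding the simpler explanation.

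The likeliest reading is therefore that PfHMGB1 preferentially occupies centromeres in rings, probably as an architectural protein, with weak promoter association. The next steps are ChIP-qPCR on unamplified material at unique core edges, including untagged parasites, and colocalisation with CenH3. A knockout followed by Hi-C or centromere FISH would then test whether the protein helps centromeres cluster.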